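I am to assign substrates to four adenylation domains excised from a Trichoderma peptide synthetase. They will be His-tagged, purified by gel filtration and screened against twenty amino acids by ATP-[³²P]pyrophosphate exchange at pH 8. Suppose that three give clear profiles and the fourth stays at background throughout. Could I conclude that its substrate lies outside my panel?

My signal asks for more than the activity I care about. Whenever detection needs an additional step, real positives that skip that step get counted as negatives. Immunologists meet this when T cells recognise normal cells and discharge their granules, yet make almost no cytokine, probably because that takes stronger stimulation.

I care about adenylate formation, but label reaches ATP only when the reaction also runs backwards. My three good profiles wouldn't show that the fourth domain can reverse. I could end up buying exotic amino acids with the right one already on my shelf.

So no. A functional domain can be silent in exchange, probably through effective irreversibility, though I can't say how often. Before blaming panel or protein, I'll rescreen all twenty by hydroxylamine trapping, which needs only the forward reaction. That means 10 µM enzyme and 150 mM hydroxylamine for 16 hours at 30 °C, then acidic ferric chloride and a reading at 540 nm against no-enzyme blanks.

I'll confirm any hit by intact mass, using a construct with its phosphopantetheinylated carrier. Some domains attach several residues, so I'll limit amino acid and ATP to about two equivalents to see the single shift.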